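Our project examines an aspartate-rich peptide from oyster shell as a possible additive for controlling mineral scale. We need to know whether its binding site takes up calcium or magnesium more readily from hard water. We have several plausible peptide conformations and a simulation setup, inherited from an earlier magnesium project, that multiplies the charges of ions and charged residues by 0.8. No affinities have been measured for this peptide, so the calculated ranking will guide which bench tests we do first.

The natural first move is to swap calcium into the magnesium setup and subtract the two free energies. We will not rely on that comparison. Calcium appears to retain more charge when bound to oxygen, and 0.8 can weaken its binding enough to give magnesium an artificial lead of about 3 kJ/mol at a single carboxylate. That could reverse our ranking.

The essential first stage is therefore to fit one factor per metal using acetate. Begin with 0.85 for calcium and 0.80 for magnesium, scale acetate to match, and keep each system neutral. Run well-tempered metadynamics on the distance from the metal to each carboxyl carbon and on its water coordination number, since water leaves slowly. Set the switching radius so that bulk calcium has seven waters and bulk magnesium has six.

Reweight to obtain the bound and unbound populations, Pb and Pu. With Vu as the accessible unbound volume, compute ΔG° = −RT ln(Pb/Pu) − RT ln(Vu/1.661 nm³) + RT ln(γion·γsite/γcomplex). At low ionic strength I, a species of charge z has log₁₀γ ≈ −0.52z²√I. Define binding by a metal–carbon distance under 0.4 nm, then test wider cutoffs that admit solvent-shared pairs.

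Adjust each factor until acetate binding falls within the experimental window of −6.8 to −2.5 kJ/mol for calcium or −7.3 to −3.4 kJ/mol for magnesium. Confirm metal–oxygen distances near 0.23 and 0.21 nm, respectively. The starting factors come from limited acetate evidence in SPC/E water, so this check must use our own water model and ion parameters.

Next, simulate the peptide with the accepted factors. Subtracting a fixed correction per aspartate is no substitute, because the error may not be additive. If the backbone is restrained, repeat with another conformation.

Finally, tabulate peptide and acetate selectivities together, crediting the peptide only with a preference that clearly exceeds acetate's. Gaps of a kilojoule or two per mole will remain undecided, and bench measurements must establish whether the calibration transfers to the peptide.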